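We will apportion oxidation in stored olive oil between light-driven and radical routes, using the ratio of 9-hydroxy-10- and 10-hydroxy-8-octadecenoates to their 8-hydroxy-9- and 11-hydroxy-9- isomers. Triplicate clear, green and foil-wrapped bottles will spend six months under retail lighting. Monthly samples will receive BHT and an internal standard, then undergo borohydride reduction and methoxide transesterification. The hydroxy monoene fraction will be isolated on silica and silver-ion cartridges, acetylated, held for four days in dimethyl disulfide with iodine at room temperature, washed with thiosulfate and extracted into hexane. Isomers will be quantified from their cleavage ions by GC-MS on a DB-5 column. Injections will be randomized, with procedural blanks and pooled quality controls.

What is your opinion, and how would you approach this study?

The ratio has a sound chemical basis. Singlet oxygen converts oleate into the 9- and 10-hydroperoxides, whereas radical oxidation gives all four positions in roughly equal amounts. Without photo-oxidation, the ratio should therefore lie near one, and the foil-wrapped bottles supply a practical baseline. BHT and reduction limit oxidation during workup, while silver-ion separation removes interfering linoleate products.

The cleavage ions, however, report the structure present after derivatization. Dimethyl disulfide works well for isolated double bonds, but every analyte here is an allylic acetate. Four days with iodine risks allylic transposition, displacement of acetate, or participation of the neighboring acetoxy group during addition. Transposition would interconvert the 9-acetoxy-10-ene and 11-acetoxy-9-ene, and likewise the 10-acetoxy-8-ene and 8-acetoxy-9-ene. Each exchange moves material between numerator and denominator, so light-driven oxidation could appear radical in origin. Blanks would remain clean, and pooled controls could reproduce the same bias perfectly.

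That exposure is unnecessary because trimethylsilyl ethers of allylic alcohols already fragment diagnostically. The expected ions are m/z 227 and 271 for the 9- and 10-hydroxy isomers, and 241 and 285 for the 8- and 11-hydroxy isomers. Silylation is brief and much less likely to move either functional group.

A related ambiguity arises in the bottle, where hydroperoxides can undergo allylic rearrangement through peroxyl radicals, and light-generated peroxides can start radical chains. Monthly sampling helps reveal this drift, but later ratios may understate the original contribution of light.

The study should proceed with two changes. Replace acetylation and disulfide treatment with silylation of the isolated hydroxy monoenes. Then carry freshly photosensitized and dark-autoxidized triolein, separately and in known mixtures, through the whole procedure to check that positions survive and to calibrate the ion ratio. The extent of scrambling under the original conditions is uncertain, but confidence is high that silylation is the safer measurement.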